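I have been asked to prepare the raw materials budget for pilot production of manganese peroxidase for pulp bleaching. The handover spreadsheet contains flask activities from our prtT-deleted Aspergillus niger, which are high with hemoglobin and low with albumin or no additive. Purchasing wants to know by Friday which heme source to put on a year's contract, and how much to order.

I cannot budget for heme until I know we need it. Albumin understates what protein can do, whereas soy or milk may equal hemoglobin even in this host. I will compare 5 g/L soy protein and 7.5 g/L skim milk with matching filtered hemoglobin, fresh hemin and no additive over four days. If either protein's gain over no additive matches hemoglobin's, I will cost that protein, including extra purification. Heme becomes a priority only if hemin helps. Experience elsewhere is inconsistent, so the contract should wait for our own check.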